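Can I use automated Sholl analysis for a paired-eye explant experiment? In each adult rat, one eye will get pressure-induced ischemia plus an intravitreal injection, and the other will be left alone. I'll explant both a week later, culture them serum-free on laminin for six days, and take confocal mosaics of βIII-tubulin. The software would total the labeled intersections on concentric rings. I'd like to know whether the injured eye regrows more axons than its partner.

Only one eye of each pair gets the ischemia and the needle, and that eye's explants will grow more glia. Dozens of them will express βIII-tubulin, while the partner's explants will have just a few. Pairing can't cancel that difference. Your software accepts any labeled structure touching a ring, so glia could raise the total. The label sits mainly around their nuclei, and the size of the error is unknown.

Acquire GFAP and nuclear channels too. Hide the eye identities, then place a boundary 200 µm from the actual explant edge, all the way round. Accept a crossing only if it belongs to a tubulin-positive fiber that is itself GFAP-negative. Axons often ride on glial processes, so follow each through the overlap instead of masking out GFAP. Labs do score explants this way, although the advice isn't drawn from a comparison of scoring methods.

Ischemia is the likely stimulus for the glia, but puncture or injection may be, so add sham-injected eyes to separate them. Run your paired test on the verified axon counts, and present glial outgrowth and double-positive cells separately.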